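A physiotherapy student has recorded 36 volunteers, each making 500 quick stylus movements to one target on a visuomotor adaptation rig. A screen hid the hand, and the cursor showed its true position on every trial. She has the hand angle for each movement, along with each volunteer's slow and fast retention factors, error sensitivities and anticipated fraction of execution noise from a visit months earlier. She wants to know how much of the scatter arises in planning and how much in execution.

**1. Can she hold both noise variances constant?**

Yes. That assumption causes trouble when people adapt to a perturbation, because the fast learning state becomes large and its planning noise appears to grow with it. A constant-noise fit then overstates execution noise and understates planning noise. Here the cursor always showed the true hand position. With nothing to compensate for, the fast state stays near zero, and a term that scales with it would contribute almost nothing. The usual model is appropriate.

**2. How should she obtain the estimates?**

She first subtracts each person's mean hand angle to get y. With x holding the slow and fast states and c = [1, 1]ᵀ, the model is:

```
y = cᵀx + v
x_next = Fx + gv + w
F = A − bcᵀ;  g = (q−1)b
Var(v) = σ²;  Cov(w) = Q = s²I
```

Here A is the diagonal retention matrix, b contains the error sensitivities, and q is the anticipated fraction. She fixes these at their earlier values, since unperturbed movements constrain them poorly. Starting from state mean m = 0 and the stationary state covariance P, she runs a Kalman filter:

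```
S = cᵀPc + σ²
K = (FPc + gσ²)/S
m_next = Fm + K(y − cᵀm)
P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
```

She chooses σ² and s² to minimize the sum of ln S + (y − cᵀm)²/S over trials. For a missing measurement, she sets K = 0 and omits that term.

**3. What should she check and report?**

She should simulate from each fit, confirm that the simulated variance and lag-one autocovariance resemble the data, and refit the simulations to gauge precision. She can then report one execution variance, σ², and one planning variance per state, s², for each volunteer.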